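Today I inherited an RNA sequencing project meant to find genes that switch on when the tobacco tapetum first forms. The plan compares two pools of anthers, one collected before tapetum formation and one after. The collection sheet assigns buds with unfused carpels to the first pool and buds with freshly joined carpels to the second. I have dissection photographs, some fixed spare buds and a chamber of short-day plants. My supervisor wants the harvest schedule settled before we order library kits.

The gene list depends on whether my first pool really lacks a tapetum. Under short days, the inner tapetum appears roughly two days before the carpels fuse. The sheet would therefore put tapetal cells in both pools, weakening or hiding the earliest expression changes. I need to redefine the pools before harvesting.

First, and most importantly, I will section buds and score carpels, inner tapetum and outer tapetum separately within each one. Tips only count as fused if their epidermises are no longer distinct. For fresh buds, dental impressions before fixation will preserve a matching surface view.

Second, I will measure pistil length, from sections whenever it is under 3 mm.

Third, I will follow corollas daily on plants I am not harvesting, confirming similar exponential growth in successive flowers. Each passes a reference length R, chosen within that phase, at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 bracket R at times t1 and t2. The gaps between successive flowers are plastochrons. They can double along a cyme, so I will average them by position.

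Fourth, I will calculate each harvested cyme's plastochron index as n + ln(Ln/R)/ln(Ln/Lnext). Here n numbers the youngest flower longer than R, and Ln and Lnext are the corolla lengths of that flower and the next. Converting index differences to days aligns the cymes, and subtracting successive plastochrons dates their smaller buds.

Fifth, I will graph each feature against age and pistil length, retaining buds whose organs suggest different stages. Any external feature spanning tapetum onset is out as a sorting rule.

Then I can schedule harvests on either side of inner tapetum onset. Ages may be uncertain by about a day, so I will leave a gap between pools. The expected timing is thinly supported, so I will also section one anther per harvested bud before pooling the rest.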